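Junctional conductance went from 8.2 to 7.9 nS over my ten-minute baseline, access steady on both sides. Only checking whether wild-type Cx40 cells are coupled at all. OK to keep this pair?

Yes, keep it. A drop from 8.2 to 7.9 nS is under 4% in ten minutes, which is ordinary drift for dual whole-cell recording, and your access was steady. Score the pair as coupled at about 8 nS and move on to the next one.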